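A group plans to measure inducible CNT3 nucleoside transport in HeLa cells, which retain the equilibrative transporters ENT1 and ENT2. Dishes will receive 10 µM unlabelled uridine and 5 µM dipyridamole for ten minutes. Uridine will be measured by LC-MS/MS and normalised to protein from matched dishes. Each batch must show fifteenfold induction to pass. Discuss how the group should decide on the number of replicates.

Unequal cell numbers are the obvious concern, but normalising to protein already deals with them. More important is that transport is inferred from what one compartment contains while a route out is obstructed. A pool reflects withdrawals as well as deposits, so changing withdrawals can pass for a change in supply. In yeast with protein synthesis halted, for example, extra release from prion aggregates can leave soluble protein flat, because the aggregates keep taking it back.

Here the pool is intact uridine, some of it the cells' own, and dipyridamole hinders its escape. If it builds up in uninduced cells, the ratio will shrink and good batches may fail. Extra replicates would only estimate that depressed ratio more precisely.

The inhibitor must therefore be settled before the sample size. In HEK293 cells, dipyridamole about doubles the induced uridine signal but nearly quadruples the control, whereas 50 nM nitrobenzylthioinosine (NBMPR) keeps the control low. Trapping is an untested explanation, and in HeLa cells the effect is only a suspicion. The group should pilot no inhibitor, NBMPR and dipyridamole in triplicate, each with substrate-free blanks. It should adopt the condition with the best ratio, then set replicates and the pass mark from known-good batches under that condition. Another substrate needs another pilot, as gemcitabine shows no such penalty in HEK293 cells.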